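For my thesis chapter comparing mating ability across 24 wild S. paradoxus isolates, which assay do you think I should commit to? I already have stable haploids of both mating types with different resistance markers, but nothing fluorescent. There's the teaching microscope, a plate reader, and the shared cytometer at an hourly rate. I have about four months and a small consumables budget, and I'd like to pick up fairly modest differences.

I'd commit to quantitative filter matings scored by colony counts. They use your existing markers, cost little, and with good replication can plausibly resolve differences of 20 to 30%.

Mix 5 × 10^6 log phase cells of each parent, collect on a 0.45 µm filter, and incubate on YPD at 25°C for about four hours. Resuspend and plate dilutions on each single drug and on both, aiming for 100 to 300 colonies. Express efficiency as diploids divided by the count for the scarcer parent. Pilot a time course first and choose a point before the plateau, where differences disappear.

Cross each isolate to common testers in both directions, or to its own partner if you're asking about self-mating. Six independent replicates of 48 crosses need roughly 900 plates at one dilution each, so price the drugs now. Randomise across days, include a reference cross every time, and treat day as a block.

Wild isolates often clump, so disperse them with EDTA and brief sonication, and check under the microscope. Also plate parents mixed at the last moment to measure mating on the selection plates. A colony needs both cell fusion and outgrowth, so count zygotes for any unusually low cross before concluding that it fuses poorly.

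The plate reader is useful for rough ranking, but growth differences confound it. Cytometry only becomes attractive for hundreds of crosses, given the labelling and hourly cost. If money gets tight, replace filters with spots on agar.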